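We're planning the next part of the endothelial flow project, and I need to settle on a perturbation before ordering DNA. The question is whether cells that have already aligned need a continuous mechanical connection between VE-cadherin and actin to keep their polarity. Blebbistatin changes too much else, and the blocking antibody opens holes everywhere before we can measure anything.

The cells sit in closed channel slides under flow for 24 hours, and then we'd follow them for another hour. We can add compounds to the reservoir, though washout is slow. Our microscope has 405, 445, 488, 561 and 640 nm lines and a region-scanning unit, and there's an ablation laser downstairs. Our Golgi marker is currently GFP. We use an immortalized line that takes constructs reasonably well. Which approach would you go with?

I'd join VE-cadherin to alpha-catenin through the light-dissociable AsLOV2-Zdk2 pair (LOVTRAP). Release with weak 445 nm pulses needs no washout, preserves the adhesive domain and leaves unlit controls in the same channel. Photocleavable PhoCl2c suits permanent cuts, but may release poorly even under tension.

Order VE-cadherin-AsLOV2 and Zdk2-mCherry-alpha-catenin with flexible linkers. Use slow-rebinding V416L to limit reconnection between pulses, and add a light-insensitive control (C450A, L514K, G528A, L531E, N538E). Delete the beta-catenin-binding region, keep the p120 site and knock out endogenous VE-cadherin so nothing bypasses the break. Move your Golgi marker to far-red, since 488 nm triggers release.

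In the dark, each link holds about 10 pN for minutes and can reform, but that doesn't guarantee 24 hours under flow, so first confirm that the rescued cells align. Then check that mCherry leaves lit junctions without holes opening, and keep pulsing throughout the hour. Keep expression modest.

If you need reversibility, order wild-type AsLOV2 too, since it resets faster.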